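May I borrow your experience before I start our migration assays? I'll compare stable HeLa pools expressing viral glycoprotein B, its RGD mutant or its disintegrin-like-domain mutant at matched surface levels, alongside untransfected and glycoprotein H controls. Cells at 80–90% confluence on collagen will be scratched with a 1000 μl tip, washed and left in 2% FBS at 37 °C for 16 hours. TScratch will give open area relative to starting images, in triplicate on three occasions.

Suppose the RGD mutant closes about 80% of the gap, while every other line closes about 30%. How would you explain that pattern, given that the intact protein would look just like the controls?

A scratch closes when cells at the edge protrude, grip the matrix, pull forward and release at the rear. Integrins govern much of that cycle, so engaging them can either encourage movement or hold cells in place. Your glycoprotein has two potential integrin-binding sites, the RGD motif and the disintegrin-like domain, and they can engage different integrins. Mutating one therefore shows you what the rest of the protein does without it.

Seen that way, a jump from 30% to 80% suggests that the protein has a migration-promoting activity which its RGD motif normally suppresses. The disintegrin-like domain is the natural candidate. In the intact protein it is held in check, perhaps because RGD binding favours stable attachment or keeps the protein occupied with a different integrin. Remove RGD and the activity is released. Remove the disintegrin-like domain and there is nothing to release, so those cells resemble the controls. Since that mutant doesn't fall below 30%, RGD seems to restrain the added activity without much slowing basal movement.

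Could the fast line simply be growing more? HeLa cells take roughly a day to double in full serum, so 16 hours in 2% FBS leaves little room for division to explain fifty points of closure. Matched surface levels also remove the simple explanation that there is more mutant protein on the cells.

So I would read the intact protein as having a masked activity, although these lines alone don't locate it. To do that, I would make the double mutant, alongside a fresh RGD-mutant pool, or treat the RGD-mutant cells with an antibody against the disintegrin-like domain. If that domain drives the movement, either should bring closure back towards 30%.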